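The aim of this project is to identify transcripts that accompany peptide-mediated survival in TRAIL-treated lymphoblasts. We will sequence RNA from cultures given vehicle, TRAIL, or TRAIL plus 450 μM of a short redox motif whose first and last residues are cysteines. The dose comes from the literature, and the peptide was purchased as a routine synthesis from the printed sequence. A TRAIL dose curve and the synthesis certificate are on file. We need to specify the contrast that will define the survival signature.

The contrast of TRAIL plus peptide against TRAIL describes survival only if our material protects. Routine synthesis leaves free ends, and uncapped peptides with terminal cysteines can be severely toxic where capped versions protect. We will therefore presume that this lot would yield an injury signature until shown otherwise.

Before collecting RNA, we will compare the certificate with the source methods. If it shows H- and -OH, we will reorder with Ac- and -NH2 ends, along with a capped serine analog.

The toxicity is poorly documented and its threshold unknown, so each lot will be tested alone at 10 to 600 μM under the sequencing culture conditions. Eligible doses must leave roughly 90% viability or more, calculated as 100 × (treated − blank)/(untreated − blank).

Reduced, capped peptide will then be added together with TRAIL, with reductant matched across groups. Sequencing will proceed only if both ATP and membrane integrity are preserved. We will add a peptide-only group and define the signature on log expression as (combination − TRAIL) − (peptide − vehicle).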